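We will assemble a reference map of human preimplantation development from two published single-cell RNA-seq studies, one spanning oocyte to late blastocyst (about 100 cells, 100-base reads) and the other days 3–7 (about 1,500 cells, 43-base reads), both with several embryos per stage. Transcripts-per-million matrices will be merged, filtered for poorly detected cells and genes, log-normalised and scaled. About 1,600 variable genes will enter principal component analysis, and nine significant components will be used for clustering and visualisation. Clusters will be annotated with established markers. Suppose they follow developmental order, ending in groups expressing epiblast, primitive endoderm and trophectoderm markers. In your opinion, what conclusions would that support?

The main question is whether merging two studies without batch correction could create this structure. Read length and library preparation affect expression estimates, and TPM conversion and scaling will not remove those differences. Some separation by study is therefore possible, and stages before day 3 come entirely from the smaller one.

To overturn the interpretation, though, those differences would have to imitate both developmental order and lineage identity. The larger study supplies over 90% of the cells and covers days 3–7 by itself, so progression and branching among its cells cannot come from a difference between studies. The early stages are likewise ordered within a single study. The join falls near embryonic genome activation, a very large transcriptional change, and the smaller study spans it. A read-length effect also has no reason to produce three coherent marker programmes, such as NANOG and SOX2 in epiblast, GATA4 and SOX17 in primitive endoderm, and GATA2 and GATA3 in trophectoderm. Colouring cells by study will show any local offset at the shared stages, but such an offset would leave these identities intact.

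The result would support the conclusion that the map captures the main transcriptional progression from oocyte through cleavage and morula to blastocyst, and resolves the three established blastocyst lineages. It is a sound reference for assigning stage and broad lineage, with the finest resolution over days 3–7, where sampling is densest.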